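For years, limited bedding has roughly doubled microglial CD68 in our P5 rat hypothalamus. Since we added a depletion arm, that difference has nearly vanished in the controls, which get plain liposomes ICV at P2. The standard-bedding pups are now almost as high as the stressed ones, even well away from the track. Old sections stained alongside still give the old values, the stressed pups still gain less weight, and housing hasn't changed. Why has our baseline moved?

Most likely your control treatment is activating the microglia. Plain liposomes are phagocytosed, and CD68 is a lysosomal marker, so they can raise it enough to leave little room for a stress effect. Your old sections argue against staining drift, and the weights suggest limited bedding still works.

There are three candidates, in this order:

1. Liposome uptake fits best, because spread through the CSF would explain signal far from the track. Reduce the dose to the lowest that still depletes in the clodronate arm.
2. The procedure may contribute through puncture, ventricular distension, anesthesia or time away from the dam. Use a smaller, slower injection and shorten the separation.
3. Endotoxin in the liposomes or diluent could also cause widespread activation. Replace both with fresh, sterile stock.

Stain any uninjected pups from recent cohorts first. Then compare uninjected, PBS-injected and liposome-injected littermates under both bedding conditions, balanced for sex. If only liposomes raise CD68, it's the particles or the stock, which a fresh lot will help distinguish. If PBS does too, it's the procedure. If uninjected pups are also high, check colony health.

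Should the baseline stay high with any useful dose, switch to a systemic CSF1R inhibitor. Keep an uninjected arm either way, because you can't interpret a rescue against controls that have lost the effect.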